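Dear student,

A biochemist would naturally assume that a partly digested membrane complex is still whole if it sinks to its usual place in a gradient. Yet a fragment heavily labeled by a bound ligand can stay near the top, possibly loosened by detergent. Collecting just the main peak then shortchanges that binding region.

Likewise, brain from mice with diffuse plaques can seem the richest source of amyloid aggregates after moderate centrifugation and the poorest after a much harder spin, probably because plaque fragments now sediment. In each case, a distinctive portion of the target goes where nobody measures it.

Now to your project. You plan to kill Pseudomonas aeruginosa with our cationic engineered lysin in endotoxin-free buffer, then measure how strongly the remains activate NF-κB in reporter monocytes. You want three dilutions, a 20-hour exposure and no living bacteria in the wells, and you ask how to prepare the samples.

If you excluded survivors with a 0.22 µm filter, the filtrate would be your main peak, and the membrane your unexamined pellet. Lysin may bind inflammatory debris into aggregates too large to pass. Whatever the mechanism, with at least one lysin filtration wipes out the response, and you might call the remains inert.

Unlike the biochemist, who can collect the other fractions, you cannot easily retrieve yours, so leave the main sample unfiltered. Find a dose and time that kill completely. Verify this by neutralizing the lysin in a 100 µL aliquot, plating it and requiring no colonies after overnight incubation at 37°C. Keep some unspun lysate too, since spinning may also cost activity. Resuspend before dosing, and filter only a matched portion to measure the loss.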